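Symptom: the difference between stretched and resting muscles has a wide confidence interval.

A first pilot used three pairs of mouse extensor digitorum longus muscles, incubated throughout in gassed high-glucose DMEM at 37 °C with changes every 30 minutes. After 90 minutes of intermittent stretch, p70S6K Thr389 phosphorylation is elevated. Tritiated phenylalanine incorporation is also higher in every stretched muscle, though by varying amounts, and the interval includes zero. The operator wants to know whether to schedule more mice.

Likely cause: The pilot is too small to give a precise estimate.

What to rule out: Extra animals are a poor first remedy when muscles sit in Krebs-Henseleit buffer. Even with glucose and 1× MEM amino acids, that solution can allow mTOR activation without a measurable synthesis response. These muscles were already in high-glucose DMEM, however, and incorporation itself is moving upward. There is no reason to change the bath.

Action: Plan a properly sized experiment in the normal way.

1. Verify that each pellet was washed at least five times, since leftover free label adds scatter.
2. Compute each rate as A/(B × t), with A in cpm per mg protein, B in medium cpm per nmol phenylalanine, and t in hours of labeling.
3. Take the stretched-minus-resting difference for each mouse, then find the mean and standard deviation.
4. Enter these in a paired power calculation, allowing a margin because three pairs estimate both poorly.
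5. Run that number of new animals under unchanged conditions, and report the effect with its confidence interval.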